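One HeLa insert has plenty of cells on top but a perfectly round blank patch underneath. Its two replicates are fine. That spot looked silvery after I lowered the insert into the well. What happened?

You almost certainly trapped an air bubble under the insert. The silvery spot was light reflecting off the air, which kept that circle of membrane from touching the lower medium. Cells settled normally on top, but had no attractant or wet surface to reach there.

Exclude that insert and record why, since even counting around the patch could be biased. The other two are still usable. Next time:

1. Fill the well with prewarmed medium, usually 600 to 750 µL in a 24-well plate. Stop at the pipette's first stop to avoid blowing in bubbles.
2. Lower the insert at a tilt so that one edge wets first.
3. Check from below. If you see silver, lift and reseat the insert, then look again after about 15 minutes in the incubator, as bubbles can form during warming.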